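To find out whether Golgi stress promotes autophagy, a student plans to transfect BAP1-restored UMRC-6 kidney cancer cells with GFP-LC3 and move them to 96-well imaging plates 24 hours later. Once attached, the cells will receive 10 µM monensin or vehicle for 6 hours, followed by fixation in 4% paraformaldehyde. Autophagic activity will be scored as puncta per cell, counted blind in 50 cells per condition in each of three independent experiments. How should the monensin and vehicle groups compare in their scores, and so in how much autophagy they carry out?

The score depends on where GFP-LC3 travels and how long it stays visible. It begins as diffuse cytosolic protein, becomes attached to lipid on a forming autophagosome, and appears as a punctum. After fusion with a lysosome, the outer pool is recycled, while the inner pool is quenched by acid and degraded. The count therefore reflects both the rate of formation and the lifetime of each punctum.

Monensin changes that lifetime. It exchanges sodium ions for protons across membranes, which swells the Golgi but also neutralizes lysosomes, impairing degradation and fusion. Puncta that would normally clear within tens of minutes can then accumulate for much of the six hours. At 10 µM this is an expected major action, sufficient to raise counts severalfold even with no increase in formation.

LC3 can also take another route. Monensin triggers its attachment to single-membrane endosomes and lysosomes through the V-ATPase and ATG16L1. These structures are not autophagosomes, but after fixation they appear as dots or rings and enter the same count. Aggregates from transient overexpression add some background, although this should be similar in both groups and minor by comparison.

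Monensin-treated cells should therefore score clearly higher than vehicle cells, but that will not show that they carry out more autophagy. Completed autophagic degradation will most likely be lower, and any increase in initiation caused by Golgi stress cannot be separated out by this count.

Testing the hypothesis requires a degradation readout, such as long-lived protein turnover or HaloTag-LC3 processing, with and without bafilomycin A1. Bafilomycin also blocks the single-membrane route, so puncta counts in its presence need care. Removing FIP200 or ATG13 would reveal which puncta are independent of canonical autophagy, and a Golgi stressor that spares lysosomal pH would address the original question more directly.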